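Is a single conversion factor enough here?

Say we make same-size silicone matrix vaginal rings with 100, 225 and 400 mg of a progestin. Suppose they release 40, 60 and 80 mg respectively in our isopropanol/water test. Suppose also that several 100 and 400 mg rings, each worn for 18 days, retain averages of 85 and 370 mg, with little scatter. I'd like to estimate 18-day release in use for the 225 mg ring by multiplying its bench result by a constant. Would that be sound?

Bench figures come from bathing a ring in a liquid that readily dissolves its drug, while figures for use come from subtracting what remains after wear from what was loaded. A constant links the two when both respond to loading in the same proportion.

That fails for same-size silicone progesterone rings worn for about 18 days. Between 375 and 1500 mg, their bench release roughly triples while release in the body stays almost level, so a constant taken from the weakest ring overpredicts the others.

Your residual contents would settle the matter in favour of scaling. Here is the calculation with your supposed numbers.

1. Convert residues to release. The low strength gives 100 − 85 = 15 mg, and the high strength gives 400 − 370 = 30 mg.
2. Note that the comparison is fair. The rings share a size and wear time, their loadings are fourfold apart, and both keep most of their drug, so neither is limited by running out.
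3. Compare the ratios. Wear gives 30/15 = 2, and the bench gives 80/40 = 2. A plateau would have put the first ratio near 1. Yours follows the bench exactly.
4. Calculate the constant as worn release divided by bench release. Both 15/40 and 30/80 equal 0.375. It is no problem that the body takes less than the solvent, since the constant accounts for that.
5. Apply it to the middle strength: 0.375 × 60 = 22.5 mg over 18 days. That averages 1.25 mg a day across the wear period.

The 225 mg ring lies between the two strengths that define your constant, and it has the same drug, polymer and dimensions. You have no need for separate calibrations or another round of wear to make this estimate. Use the single factor and report about 22.5 mg.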